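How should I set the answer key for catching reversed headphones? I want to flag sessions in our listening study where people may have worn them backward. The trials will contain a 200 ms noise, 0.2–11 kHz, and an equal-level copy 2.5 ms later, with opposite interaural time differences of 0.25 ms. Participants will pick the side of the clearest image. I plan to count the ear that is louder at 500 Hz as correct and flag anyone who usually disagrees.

That key would flag people who are wearing their headphones properly. With your settings, 500 Hz is several decibels stronger on the lagging side, but the clearest image is mostly on the leading side.

Plot the level difference over your full bandwidth, using 2|cos(πf(D+T))| for the lead-side ear's gain and 2|cos(πf(D−T))| for the other, with D = 0.0025 s and T = 0.00025 s. You will see it keep changing sign.

To calculate which way the overlap pulls, emphasize rising envelopes, as listeners probably do. Split each ear's mixture into 64 gammatone bands from 0.2 to 1.5 kHz and extract Hilbert phases and envelopes. Interaural phase difference divided by 2πf gives the time difference. Standardize each band's envelope slope over the overlap, separately per ear, to get z. Weight each moment by the two ears' product of 1/(1+exp(−z)), average the overlap histograms across bands and 100 noises, and see which way they shift and skew.

Key these trials to the leading side, and inspect sessions with persistently opposite answers.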